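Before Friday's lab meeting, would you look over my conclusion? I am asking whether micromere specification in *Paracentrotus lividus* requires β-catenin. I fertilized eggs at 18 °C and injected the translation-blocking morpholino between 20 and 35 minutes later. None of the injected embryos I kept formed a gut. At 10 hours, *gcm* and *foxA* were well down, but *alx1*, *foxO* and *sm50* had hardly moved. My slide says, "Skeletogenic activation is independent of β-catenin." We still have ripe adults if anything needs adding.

Please change the slide to say, "Skeletogenic transcripts persist when translation is blocked from 20 to 35 minutes after fertilization." Your experiment leaves their dependence untested. The zygotes began making β-catenin in a burst at fertilization, and your injection stopped only further synthesis. In this species, around 20 minutes' worth is sufficient to start the skeletogenic program at about its usual transcript levels. Other mesoderm and endoderm take roughly six and eight hours of production, which explains why *gcm*, *foxA* and the gut were affected.

Use those adults for the following experiment.

1. **Inject eggs first and fertilize them afterward.** This matters more than any extra replicate or higher dose, because neither would remove protein that already exists.
2. Keep two sibling groups, one as controls and one injected with the same dose 20 minutes after fertilization. Work in small dishes so that you can record the delay accurately.
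3. Harvest at late blastula, around 10 hours, and mesenchyme blastula, around 15 hours, to look at onset and maintenance separately.
4. Run your present qPCR panel with *tbr* added. Require a greater than twofold decrease in *gcm* and *foxA* in the delayed group as evidence of a working reagent. Do not judge the groups by appearance, as both knockdowns should be similarly animalized.
5. Stain fixed siblings for *tbr* RNA. With the delayed block, look for a reduced, irregular set of positive cells that have failed to ingress.
6. Base your conclusion on the egg-injected group. I expect it to lose skeletogenic expression while the delayed group retains it. That would mean activation requires β-catenin and a short period of synthesis meets the requirement.

Describe retained expression as being within twofold of controls, since a modest decrease could go unnoticed. The timing also has limited replication behind it and was worked out by photorelease, so let your 20-minute group confirm that it holds for needle delivery.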